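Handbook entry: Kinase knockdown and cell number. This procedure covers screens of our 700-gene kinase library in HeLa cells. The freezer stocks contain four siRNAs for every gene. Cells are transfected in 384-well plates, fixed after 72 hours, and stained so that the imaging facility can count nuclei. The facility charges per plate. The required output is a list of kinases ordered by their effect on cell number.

Screen one four-siRNA pool per gene in duplicate, and save any other wells for new sequences. This takes 1,400 library wells. Separating the siRNAs takes 5,600, and their average may rank the genes no more reproducibly.

1. Combine the four siRNAs at a final 5 nM each. The total stays at 20 nM, as for a single siRNA. All four act on the same transcript, while the lower individual doses probably weaken their off-target effects.
2. Perform two independent transfections and plot one against the other. The second exposes technical failures. If they agree well, more repeats add little, because the main error belongs to the sequences and returns every time.
3. Convert counts to y = log2(count + 1), which puts halvings and doublings on a similar scale and accommodates zeros.
4. Calculate z = (y − median)/(1.4826 × MAD), where MAD is the median absolute deviation. Take both statistics from that plate's library wells to remove plate differences. This requires that most genes have little effect.
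5. Average each kinase's two z values to reduce noise, then sort. The most negative scores mark the greatest cell loss.
6. Test different sequences in individual wells, working down from the best candidates. Matching duplicates cannot validate a kinase, since an off-target hit can repeat perfectly well.

Check the format when setting up a new assay, because its support rests on one cell line and one pooled product, and findings differ between labs. Run a subset as pools and as singles with equal replication. Correlate each set of gene scores with the average of independent siRNAs from another vendor, expecting weak correlations. Resample genes with replacement to put an interval on the difference, and switch only if singles are clearly better. The expected benefit is a comparable ranking from fewer plates, with no guarantee of greater accuracy.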